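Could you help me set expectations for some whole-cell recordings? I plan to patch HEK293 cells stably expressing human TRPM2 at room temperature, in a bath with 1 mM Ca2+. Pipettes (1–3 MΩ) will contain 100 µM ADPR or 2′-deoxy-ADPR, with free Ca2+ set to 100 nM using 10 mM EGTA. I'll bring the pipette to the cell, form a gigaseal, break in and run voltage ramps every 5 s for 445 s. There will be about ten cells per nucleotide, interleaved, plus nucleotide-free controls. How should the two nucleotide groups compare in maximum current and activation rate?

Suppose we get a misleading difference while our nucleotide-free controls stay flat. What could they miss? One candidate is the approach, when positive pressure puffs nucleotide over the cell. ADPR can stimulate P2Y receptors, releasing stored Ca2+ that could prime TRPM2, and the analogue might do so differently.

To change our comparison, that Ca2+ would have to persist while the currents develop. But leakage stops at sealing, the bath dilutes what escaped, and our wide pipettes deliver 10 mM EGTA along with the agonist. Any transient should fade early in a 445 s recording. Ca2+ entering through TRPM2 itself, which EGTA buffers poorly near the pore, should matter far more, and that feedback is part of the response we want.

We could also underestimate large currents through series resistance: 5 nA across 5 MΩ loses 25 mV. That would compress the difference without reversing it, so we should compensate and compare at a modest voltage.

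We should therefore expect 2′-deoxy-ADPR, the more effective agonist at low Ca2+, to activate faster and give larger maximum currents, roughly severalfold. ADPR currents should develop later and more variably, and any still rising at 445 s give only a lower bound on their maximum.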